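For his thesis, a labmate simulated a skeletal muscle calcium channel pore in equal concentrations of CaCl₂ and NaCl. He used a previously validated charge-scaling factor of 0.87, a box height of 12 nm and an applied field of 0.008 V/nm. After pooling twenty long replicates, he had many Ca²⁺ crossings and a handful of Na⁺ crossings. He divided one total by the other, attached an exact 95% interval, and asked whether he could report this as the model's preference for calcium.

He can report it as planned. Crossing ratios become misleading when a strong field is used to speed up sampling. Calcium selectivity relies on Ca²⁺ in the filter obstructing Na⁺, and in simulated CaV1 pores that selectivity can largely disappear around 200 mV. A ratio collected there cannot stand in for the physiological one.

His effective voltage is the product of scaling factor, field and box height, which gives 0.87 × 0.008 V/nm × 12 nm, or about 84 mV. That is already within the recommended range of about 100 mV or less. He obtained his events by running for longer, so there is no need for another series at a weaker field or for any correction.

The usual analysis therefore stands. Because the concentrations are equal, the Ca²⁺ total divided by the Na⁺ total expresses the preference directly. His interval will be wide because Na⁺ crossings are scarce, and he is right to show it. The thesis should give the ratio and interval alongside both counts, the total simulation time, the concentrations and the voltage.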